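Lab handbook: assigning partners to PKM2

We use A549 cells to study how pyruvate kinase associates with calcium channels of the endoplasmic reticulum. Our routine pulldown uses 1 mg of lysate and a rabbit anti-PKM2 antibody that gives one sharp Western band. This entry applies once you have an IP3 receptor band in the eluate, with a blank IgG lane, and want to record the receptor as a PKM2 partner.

1. Repeat the pulldown in PKM2-knockout lysate, beside wild type and under identical conditions. An antibody that distinguishes denatured isoforms can still precipitate native PKM1 and its partners, which IgG cannot reveal.
2. Probe input, IgG and IP lanes for the receptor, PKM2 and PKM1. Use selective antibodies on duplicate membranes, because the isoforms differ by one exon and run together.
3. Keep the PKM1 blot even when its input lane is blank, since beads can concentrate it to visible levels.
4. Compare PKM1 between inputs. It can rise when PKM2 is lost, making cross-capture look worse than normal.
5. Record recovery as PKM2-dependent if the receptor and PKM1 vanish from the knockout IP while staying in its input.
6. Record "isoform unresolved" if both exceed IgG in the knockout, since either form may carry the receptor. Follow up with an antibody validated by knockout IP, or with each isoform tagged and expressed at similar levels.
7. Test every new antibody this way, because little is known about how often cross-capture occurs.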